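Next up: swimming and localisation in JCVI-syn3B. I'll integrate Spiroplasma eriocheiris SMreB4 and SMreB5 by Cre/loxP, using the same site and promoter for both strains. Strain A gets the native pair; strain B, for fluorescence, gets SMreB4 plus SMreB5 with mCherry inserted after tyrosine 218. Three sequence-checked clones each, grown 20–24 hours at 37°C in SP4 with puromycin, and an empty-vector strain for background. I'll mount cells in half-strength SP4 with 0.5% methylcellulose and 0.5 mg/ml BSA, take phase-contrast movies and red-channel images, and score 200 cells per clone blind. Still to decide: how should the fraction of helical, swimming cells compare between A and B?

I start with what these cells need. Syn3B has no wall, so SMreB4 and SMreB5 filaments acting on its membrane can twist it into a helix and drive swimming. With the site and promoter matched, the main difference between A and B is the tag.

Could mCherry leave SMreB5 fluorescent but useless? It adds about 27 kDa to every copy, with no untagged SMreB5 to compensate. To abolish swimming, though, it would have to disrupt folding or obstruct a filament, partner or membrane contact. By homology, residue 218 lies around the exposed loop region that tolerates sandwich fusions in other MreBs. An internal insertion also leaves the termini free, including the basic C-terminal tail involved in membrane binding, and mCherry is monomeric. A modest penalty is plausible, but I have no particular reason to expect failure.

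Next I consider the mount. Halving SP4 with water would lower its osmolarity and could swell wall-less cells, whereas an isotonic buffer avoids that. Either way, both strains receive the same treatment. Methylcellulose adds little osmotic pressure at 0.5%, and its viscosity generally helps Spiroplasma-type propulsion while damping Brownian motion. BSA can bind lipids, but 0.5 mg/ml is small beside the albumin already supplied by the serum, so it mainly discourages sticking. Puromycin is also shared, and resistant cells should tolerate it. None of these is likely to separate the strains or erase their motility.

I expect A and B to have broadly similar fractions of helical, swimming cells, with B perhaps slightly lower, while the empty-vector cells remain mostly round and nonmotile. Both expressing strains will probably contain a mixture of shapes, so I would score helicity and swimming separately. Red signal along the bodies of B cells that swim like A can reasonably be read as the location of functional SMreB5.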